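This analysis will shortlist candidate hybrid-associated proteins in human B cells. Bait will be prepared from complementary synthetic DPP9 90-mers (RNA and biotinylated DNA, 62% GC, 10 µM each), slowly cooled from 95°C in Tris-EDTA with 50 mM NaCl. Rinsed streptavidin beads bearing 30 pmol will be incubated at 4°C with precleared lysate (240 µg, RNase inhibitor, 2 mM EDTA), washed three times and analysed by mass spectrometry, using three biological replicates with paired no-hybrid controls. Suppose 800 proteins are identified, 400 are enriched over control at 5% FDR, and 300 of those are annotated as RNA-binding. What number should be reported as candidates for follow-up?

With 300 RNA-binding proteins among the hits, we should ask whether unpaired RNA was acting as bait. Let's follow the strands. They are equimolar, complementary, GC-rich 90-mers, slowly cooled at 10 µM in salt, so annealing should be nearly complete. The biotin is on the DNA, so leftover RNA is removed when we rinse the beads. To explain hundreds of hits, substantial single-stranded RNA would have to stay attached through partial pairing, which is unlikely when the full duplex is so strongly favoured.

Could lysate RNase H destroy the hybrid and expose single-stranded DNA? Ordinary RNase inhibitor won't stop it, but it needs magnesium, and we have EDTA at 4°C, so losses should be small.

The annotation itself gives us no reason to subtract anything. Many real hybrid binders, including helicases, also bind RNA, so we would expect this overlap from a successful pull-down.

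We report 400 candidate hybrid-associated proteins, noting that 300 are annotated as RNA-binding and that a 5% FDR implies roughly 20 false enrichment calls. Whether each binds directly, or prefers hybrids to other nucleic acids, is a question for the follow-up.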